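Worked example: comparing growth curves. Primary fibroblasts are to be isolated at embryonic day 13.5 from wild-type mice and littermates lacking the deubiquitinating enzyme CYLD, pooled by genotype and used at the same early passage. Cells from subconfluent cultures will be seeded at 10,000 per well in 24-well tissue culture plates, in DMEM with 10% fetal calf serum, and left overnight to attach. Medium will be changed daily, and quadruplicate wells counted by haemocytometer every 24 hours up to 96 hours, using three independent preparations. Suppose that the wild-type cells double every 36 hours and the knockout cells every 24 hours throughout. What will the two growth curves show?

Both curves should rise exponentially, with the knockout pulling steadily ahead. Taking time zero as the end of attachment, with about 10,000 cells per well, wild-type counts will be roughly 16,000, 25,000, 40,000 and 63,000 at 24, 48, 72 and 96 hours. Knockout counts will be about 20,000, 40,000, 80,000 and 160,000.

Could unequal attachment create a false growth difference? Attachment acts once, multiplying every later count by the same factor. If only 80% as many knockout cells attached, for example, they would reach 128,000 instead of 160,000, but would still double between daily counts. On a logarithmic axis, this shifts the line without changing its slope, and four time points give that slope directly. Healthy early-passage fibroblasts also attach readily overnight in serum, so a large offset is unlikely.

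The expected result therefore holds. A semilog plot will show two straight lines, the knockout's 1.5 times as steep, with four doublings against about 2.7 and roughly 2.5 times as many cells by 96 hours.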